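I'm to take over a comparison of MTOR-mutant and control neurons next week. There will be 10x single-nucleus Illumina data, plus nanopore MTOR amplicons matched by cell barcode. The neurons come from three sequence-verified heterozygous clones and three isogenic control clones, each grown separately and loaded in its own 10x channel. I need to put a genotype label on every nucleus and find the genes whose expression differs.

Where will my labels come from? Inflated mutant counts are a concern when nanopore consensus calls have to pick out carriers from a mosaic population. Here each channel holds a single clone of known genotype, so the sample sheet already tells me what every nucleus is. Nothing rests on an amplicon call.

I'll label nuclei by library, including those without nanopore coverage. Then I'll pool counts by clone within each neuronal type and compare mutant with control, treating the clones as my replicates.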